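One minute of sonication in ethanol can chip the tiny pillars on a deeply laser-textured electrode. The bath is intended to remove stray nanoparticles, but useful surface goes too, and charge storage drops. Pictures taken only afterward look convincing. Seeing the damage takes images of the same spot before and after.

Any preparation can carry off delicate features without leaving an obvious gap.

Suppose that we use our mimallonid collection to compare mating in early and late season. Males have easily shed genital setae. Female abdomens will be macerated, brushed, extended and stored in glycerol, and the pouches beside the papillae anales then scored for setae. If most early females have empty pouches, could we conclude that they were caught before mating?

The score depends on unanchored objects staying put through handling. Brushing and extension take the place of the bath, and the setae that of the chipped texture. These setae apparently come from the male, and extension alone can expel most of them, although how often is unknown. We would risk undercounting transfer and calling mated females virgins. Even an undisturbed empty pouch does not establish virginity.

An electrode can be cleaned another way, but the pouches still need extending to be seen properly, so record their contents first.

1. Move each macerated abdomen gently into clean water, using separate tools and dishes for each sex.
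2. Photograph the retracted terminalia dorsally and ventrally before brushing or flushing, and score each pouch's fullness.
3. Extend slowly, saving expelled material by side.
4. Repeat the photographs and check for losses.
5. Compare saved setae with those of both sexes, and report matches to the male as suggesting transfer.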